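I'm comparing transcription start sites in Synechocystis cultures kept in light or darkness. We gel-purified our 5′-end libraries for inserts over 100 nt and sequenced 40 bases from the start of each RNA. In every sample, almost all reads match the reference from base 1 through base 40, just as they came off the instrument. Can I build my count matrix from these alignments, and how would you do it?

Yes, use them as they are. Extra recovery work matters when short inserts slip through size selection, leaving adapter in the reads and preventing alignment. Your unprocessed reads almost all match through base 40, so that is not happening to any meaningful extent. For each sample, count the genomic position of each read's first base by strand, remembering that this is the highest coordinate for reverse-strand alignments. Split reads with n equally good placements into weights of 1/n, retain a unique-only matrix too, and proceed to your comparison of light and darkness.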